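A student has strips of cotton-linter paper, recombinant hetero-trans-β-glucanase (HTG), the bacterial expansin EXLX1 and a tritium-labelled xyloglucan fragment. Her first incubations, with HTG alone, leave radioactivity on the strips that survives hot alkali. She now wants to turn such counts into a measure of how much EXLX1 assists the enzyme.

During linear incorporation, counts after time t are C = B + vt, where B is the inactivated-enzyme blank. Hence v = (C − B)/t.

As a simple model, write v = k(pH) × A, where k describes catalysis and A is accessible cellulose. Let accessibility be A₁ with expansin and A₀ without. At matched pH:

R = v₁/v₀ = A₁/A₀

D = v₁ − v₀ = k(A₁ − A₀)

Maximising k therefore does nothing to guarantee an effect. Both accessibilities may vary with pH, and wherever they converge, R approaches one and D approaches zero. HTG might open cellulose unaided at its optimum, though this is conjecture. In practice, expect little enhancement at that optimum (5.5), the most near 4.5 and a moderate amount at 6–6.8.

It follows that she must measure both rates at pH 4.5, 5.5, 6.0 and 6.8, at least in triplicate, verifying mixture pH and linearity each time. She should report D beside R, because small v₀ inflates R. The expected pattern has only modest support, and her own curves will test it.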